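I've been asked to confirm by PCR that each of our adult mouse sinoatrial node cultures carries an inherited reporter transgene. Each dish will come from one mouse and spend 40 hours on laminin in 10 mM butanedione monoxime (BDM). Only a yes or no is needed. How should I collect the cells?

Whatever I recover will be a subset, and leftovers can misrepresent a starting population. In BDM, these cells can shorten and round up while a few handsome survivors disguise the decline. For a question about shape, I'd try 20 µM (S)-nitro-blebbistatin to keep length and spindle fraction, checking whole fields because labs' results are mixed.

For selection to mislead, though, the favoured cells must differ in the property measured. Round or slender, attached or lost, these all inherited the same genes. Rounding may well occur, but it can't change the genotype.

I'll leave the medium alone, lyse whatever is attached, and run our standard PCR with its usual controls.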